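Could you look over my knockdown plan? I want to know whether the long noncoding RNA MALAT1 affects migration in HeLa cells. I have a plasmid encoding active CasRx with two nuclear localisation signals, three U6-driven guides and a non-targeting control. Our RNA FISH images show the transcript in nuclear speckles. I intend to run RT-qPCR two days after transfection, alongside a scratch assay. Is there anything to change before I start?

Keep your U6 guides and nuclear CasRx, and begin by confirming knockdown with each spacer.

The guide promoter becomes a problem when Cas13 must work in the cytoplasm, for example to block translation or cover a miRNA site. U6 guides stay mostly nuclear, so cytoplasmic protein can be left short of them. Those experiments call for a U1 cassette, which makes capped, exported guides. Your images put MALAT1 in the nucleus, where both your guides and your enzyme will accumulate. Exporting the guides would carry them away from the target.

Transfect each guide with CasRx in triplicate, treating the non-targeting control identically. Check that transfection efficiency is similar across wells, since untransfected cells dilute both readouts. At two days, measure MALAT1 against stable reference transcripts and express it relative to the control.

Take the two best guides into the scratch assay, and monitor viability and cell number so that slower growth is not mistaken for slower movement. Agreement between independent spacers will support a role for MALAT1 in migration.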